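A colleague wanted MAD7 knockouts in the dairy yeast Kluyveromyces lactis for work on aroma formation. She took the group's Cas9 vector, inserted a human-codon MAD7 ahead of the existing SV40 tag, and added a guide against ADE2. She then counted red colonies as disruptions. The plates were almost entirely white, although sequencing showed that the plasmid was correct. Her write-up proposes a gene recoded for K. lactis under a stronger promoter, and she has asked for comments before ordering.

**Review.** The proposal leaves a cheap and potentially decisive part untested. The SV40 tag is a nuclear localization signal, and its success with Cas9 does not show that it suits MAD7. In Komagataella phaffii, the signal from the host's Set7 protein can make human-codon MAD7 around ten times more effective or better. Host recoding there can eliminate editing and depress transformant numbers. Toxicity is only a suspected cause, but stronger expression should not be assumed to help.

The preference for Set7 rests on little evidence and concerns another yeast, so she needs her own comparison.

1. Build a reading frame with a start codon, human-codon MAD7, one C-terminal candidate signal and a stop codon. The Set7 signal and one from a K. lactis nuclear protein are reasonable candidates. Do not count on extra copies helping.
2. Keep SV40 as the reference, and pair every signal with several coding sequences. This step matters most, because even human-codon versions can differ severalfold, and the best signal can change with the gene.
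3. Use one promoter throughout. Begin with the developer's E. coli guide scaffold, flanked by ribozymes.
4. Design at least two 21-nucleotide spacers beside PAMs that open with three thymines. Some guides are inactive, and motifs opening with cytosine are a poor bet.
5. Score 40–70 randomly chosen transformants per construct for red colour. Note total yield, since sparse plates may indicate toxicity.
6. Take the best construct to the aroma genes. At disruption frequency p, screen ln(0.05)/ln(1−p) colonies, rounded up, for a 95% chance of a hit. At 10%, that is 29. The ADE2 rate may overstate what other loci will give.
7. Sequence the mutants and keep frameshifts, because MAD7 often leaves in-frame changes that may preserve function.

If licensing and target sites permit, her working Cas9 vector remains the safer choice for routine knockouts.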